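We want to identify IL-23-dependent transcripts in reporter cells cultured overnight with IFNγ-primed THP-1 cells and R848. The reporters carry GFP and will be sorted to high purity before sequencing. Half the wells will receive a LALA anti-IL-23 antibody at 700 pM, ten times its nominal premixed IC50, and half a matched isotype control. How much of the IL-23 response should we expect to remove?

Contaminating THP-1 RNA would be the usual concern, but your sort deals with that.

Less obvious is that your blocking dose was calibrated on a target that the antibody could bind at leisure, and will be used against one released continuously beside the responding cells. Catching molecules over that short journey probably takes more inhibitor, particularly if it cannot lodge on the cells releasing them.

LALA cannot lodge on the THP-1 cells' CD64. Where you might have counted on about 90% inhibition, you could get only about half. Genes that respond to a little IL-23 might barely change, and you would wrongly class them as independent of it.

In this system a silenced antibody's IC50 runs about tenfold above its soluble value, which puts your dose near the midpoint. Wild-type IgG1 stays close to its soluble value, apparently because anchoring compensates. These figures are only good for range-finding, so titrate your antibody in the actual co-culture before sequencing. Use twelve threefold dilutions from 100 nM, added with R848, and read at the signal peak, around 16 hours. Then choose a dose on the plateau of full inhibition, probably in the tens of nanomolar.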